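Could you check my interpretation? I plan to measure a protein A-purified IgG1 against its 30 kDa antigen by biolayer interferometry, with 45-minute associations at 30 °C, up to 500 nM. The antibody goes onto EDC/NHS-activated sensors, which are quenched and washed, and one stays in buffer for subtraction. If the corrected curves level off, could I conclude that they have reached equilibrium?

You are reading a signal from something attached, so the first question is whether it stays attached. A treatment can remove the very object being observed, as when liquid nitrogen poured on a feeding aphid knocks it off the leaf. In interferometry, some antibodies leave protein A or Fc receptors faster after binding antigen. A buffer reference misses this, and shedding can cancel continued binding to produce a false plateau.

That requires a reversible hold on the antibody, though. Your protein A serves only for purification, and EDC/NHS joins the antibody to the sensor through amide bonds, which antigen binding will not break.

So yes, read sustained plateaus as equilibrium. Subtract your buffer sensor, plot plateau height against concentration, and fit the binding curve as usual.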